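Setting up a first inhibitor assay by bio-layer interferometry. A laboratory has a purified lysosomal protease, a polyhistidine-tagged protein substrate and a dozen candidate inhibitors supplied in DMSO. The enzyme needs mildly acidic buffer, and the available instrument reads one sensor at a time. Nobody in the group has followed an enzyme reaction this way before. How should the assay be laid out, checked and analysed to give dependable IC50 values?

I would follow cleavage on Ni-NTA sensors, using the 4 µL drop holder if you have one. His tags leach in tubes below about pH 6, mimicking proteolysis, but near pH 5.5 net loss essentially stops in a drop, probably because released protein rebinds. Confirm that enzyme-free drops stay flat in your buffer, since lower pH, DTT or EDTA may defeat this. Otherwise, use lightly biotinylated substrate on streptavidin sensors.

Hydrate sensors for ten minutes and use a fresh one per reaction. Take a baseline, load to a consistent, saturating height, wash for 60 seconds in a tube and 30 seconds in a drop, then replace that drop with enzyme. Keep drops under five minutes to limit evaporation. Include 0.02% Tween 20 and 1% DMSO throughout.

First try roughly 1 to 100 nM enzyme and choose the lowest concentration giving a clear decline proportional to dose. Confirm that a known inhibitor reduces this to the blank rate. If cleavage is barely visible, use a solution assay with a fluorogenic peptide.

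Screen all twelve compounds at 10 µM, then run hits at eight threefold dilutions in three independent series. Stagger preincubations so each lasts 15 minutes, randomise the order, and repeat the uninhibited control every five or six runs to catch enzyme decay. Test each top concentration without enzyme too.

Divide early linear slopes (try 2 to 10 seconds) by loading height, subtract the blank, and fit percentage activity to a four-parameter logistic curve. Report enzyme concentration and preincubation time, since tight or covalent inhibitors' IC50 values depend on them.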